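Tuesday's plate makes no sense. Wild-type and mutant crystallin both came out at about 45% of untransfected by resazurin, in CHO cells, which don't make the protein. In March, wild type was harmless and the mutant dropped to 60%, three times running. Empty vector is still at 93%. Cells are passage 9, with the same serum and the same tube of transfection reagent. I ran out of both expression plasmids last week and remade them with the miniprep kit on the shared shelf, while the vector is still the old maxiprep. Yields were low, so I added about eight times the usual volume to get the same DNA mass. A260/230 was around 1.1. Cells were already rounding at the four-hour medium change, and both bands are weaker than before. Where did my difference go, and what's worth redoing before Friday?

Your new minipreps are almost certainly poisoning the cells and burying the difference. Both toxic samples are new preps, the healthy control is the old maxiprep, and rounding at four hours is too early to blame on crystallin. More death with weaker bands points the same way.

- Kit carryover is likeliest. An A260/230 of 1.1 suggests guanidine, though the ratio is unreliable in dilute DNA, and you added eight times the volume of whatever is in there, including any ethanol. Reprecipitating should fix it.
- Endotoxin may contribute, since ordinary minipreps leave plenty behind. Precipitation won't remove it, so this needs an endotoxin-free prep.
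- The extra volume may have upset complex formation, especially if absorbance overestimated the DNA. Check concentration by dye or on a gel against the maxiprep, and keep DNA below about a tenth of the mix.

Start cultures today and make endotoxin-free midipreps of all three plasmids together, aiming for 0.5 to 1 µg/µl. Use fresh colonies and fresh antibiotic if you can, given the low yields. Then repeat the March conditions with untransfected, reagent-only and old-vector controls. Add a few wells with a suspect miniprep: if only those round up at four hours, you have your answer that afternoon.

If new preps won't leave time for your usual readout by Friday, clean up what you have. Add a tenth volume of 3 M sodium acetate, 2.5 volumes of ethanol and some glycogen, chill and spin, wash twice with 70% ethanol, dry, and redissolve in a small volume. Remeasure and transfect the same day. Don't shorten the expression time, because the mutant's effect may need all of it.

Should clean wild type still kill, sequence both plasmids and retransform from the March stocks. A rinse of the empty tubes usually holds enough DNA for that. Tuesday's plate is no reason to doubt three consistent experiments.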